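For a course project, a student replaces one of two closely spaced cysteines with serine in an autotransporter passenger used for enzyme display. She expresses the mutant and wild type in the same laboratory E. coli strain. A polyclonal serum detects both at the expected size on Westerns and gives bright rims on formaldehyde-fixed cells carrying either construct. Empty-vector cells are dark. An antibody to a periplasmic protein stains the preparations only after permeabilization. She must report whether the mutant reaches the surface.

**Question 1. When can this pair of assays mislead, and does that apply here?**

It can mislead when a passenger mutant blots normally but fails to stain on intact cells. A Western presents denatured protein, while surface staining depends on whichever epitopes are accessible in the folded, fixed protein. One substitution can apparently hide those epitopes without stopping export. The evidence for that is limited, but it is reason to test a dark mutant by protease shaving or tag staining before calling it defective. This student's mutant has bright rims. The serum plainly recognizes it, so the problem is absent, even though she changed a paired cysteine.

**Question 2. Which steps take her from these data to a conclusion?**

First, she checks the Western for a band of the right size, which establishes that the mutant is made. Second, she compares mutant and empty-vector images taken at identical settings, which shows that the signal depends on the passenger. Third, she checks the wild type to confirm that a known surface protein gives the same pattern. Fourth, she confirms that the cells were intact. This is the most important control, because periplasmic protein in leaky cells could also produce a rim. Her periplasmic marker stains only after permeabilization, so antibodies were confined to the outside. With all four checks satisfied, she accepts the staining at face value.

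**Question 3. What should she report, and does she need another assay?**

She should report that the mutant is expressed and exported to the surface in this strain, and show the blot and images with their controls. Positive staining of intact cells is good evidence of export, so she has no need to add a tag, shave the cells or examine the supernatant. Whether the displayed enzyme is active is a separate question that staining does not answer.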